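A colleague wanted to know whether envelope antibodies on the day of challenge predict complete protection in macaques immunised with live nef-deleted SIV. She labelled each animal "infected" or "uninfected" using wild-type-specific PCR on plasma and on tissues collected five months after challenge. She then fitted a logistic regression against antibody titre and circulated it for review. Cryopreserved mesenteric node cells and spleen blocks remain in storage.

Reclassify the PCR-negative animals using Nef-specific T cells and Nef staining before fitting anything. Five months is long enough for an infection to be suppressed below detection. Your "uninfected" label may therefore mix blocked infection with controlled infection, and antibodies could relate differently to each.

Provided the deletion is unrepaired, wild-type Nef points to challenge virus. Stimulate the node cells with Nef peptides the vaccine cannot encode, measure intracellular cytokines, and subtract the medium-only percentage. Start at a 0.01% cutoff and raise it for sparse events or higher control responses. Also stain spleen for wild-type Nef, reading it blind beside uninfected, vaccine-only and challenge-only tissue. Test the cells even where spleen is negative.

Give aviraemic animals with reproducible traces their own category, probable controlled or cleared infection, apart from viraemic and wholly negative animals. Leave incomplete or borderline negatives indeterminate. These markers are poorly validated, so check their background in unchallenged vaccinees and show whether the antibody association depends on the middle group. Even wholly negative animals have not been proved completely protected.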